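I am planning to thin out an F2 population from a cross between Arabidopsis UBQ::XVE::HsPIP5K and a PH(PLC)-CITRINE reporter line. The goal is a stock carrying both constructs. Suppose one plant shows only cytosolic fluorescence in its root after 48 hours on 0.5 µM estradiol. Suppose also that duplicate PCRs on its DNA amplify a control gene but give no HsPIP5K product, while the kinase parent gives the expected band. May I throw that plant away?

Yes, you may. A cytosolic PH(PLC) signal is a poor reason to reject a plant that carries the kinase, since induced HsPIP5K can raise seedling PtdInsP2 enormously without the reporter relocating in roots. That is the circumstance in which you would measure radiolabeled lipids before giving up on a line.

Your PCR settles this case. The control gene shows that the plant's DNA amplifies, the parent shows that the kinase primers work, and the repeated absence of the band shows that this segregant did not inherit the transgene. It has no engineered activity for the reporter to overlook, and selfing it cannot give you the stock you want. About a quarter of an F2 will lack a single-locus insertion, so such plants are routine.

Continue genotyping the population with the same controls. Grow on the fluorescent siblings that have the HsPIP5K band, including those with cytosolic signal, and identify homozygous families in the next generation. Record this plant as lacking the kinase and put it in the transgenic waste.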